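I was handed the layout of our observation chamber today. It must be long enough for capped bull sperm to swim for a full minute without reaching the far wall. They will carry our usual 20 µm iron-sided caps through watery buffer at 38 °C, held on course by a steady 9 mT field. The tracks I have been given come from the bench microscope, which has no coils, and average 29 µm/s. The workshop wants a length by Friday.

Simply multiplying by sixty gives 1.74 mm, which they might cross in under 40 seconds. A field like ours can make capped sperm 1.6–1.7 times faster at the same beat rate, probably because steadying the head changes the tail's waveform. I have to take that response as seriously as drag.

So I need 29 × 1.7 × 60, about 3 mm, plus room for faster individuals. That factor isn't well established, so before Friday I'll follow some swimmers while switching 9 mT on and off, and size the chamber from their guided progress.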